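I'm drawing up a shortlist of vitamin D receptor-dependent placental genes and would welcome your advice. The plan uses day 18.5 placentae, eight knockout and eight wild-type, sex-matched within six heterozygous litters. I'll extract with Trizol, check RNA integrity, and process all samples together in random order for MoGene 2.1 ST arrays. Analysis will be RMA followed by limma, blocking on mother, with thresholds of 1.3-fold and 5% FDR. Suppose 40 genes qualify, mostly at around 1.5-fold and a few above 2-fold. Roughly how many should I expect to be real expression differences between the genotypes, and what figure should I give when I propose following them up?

The first question is whether 1.5-fold stands clear of noise. With a residual standard deviation of roughly 0.2 log2 units, eight placentae per group give a standard error near 0.1, against an effect of 0.58. That is nearly six standard errors, so such a list is plausible. Filtering on fold change can disturb FDR control, but most hits lie well above the 1.3-fold cutoff, so little distortion is likely.

Maternal decidua is heterozygous in both groups, so it should mainly dilute differences, while littermate blocking and random processing limit systematic bias. Residual donor-strain DNA around Vdr could alter neighbouring genes or their probe binding. This would matter if hits clustered near Vdr on chromosome 15, which is easily checked, but it is unlikely to explain much of a dispersed list.

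About 38 of the 40 should therefore be real differences. A suitable statement for the proposal is "40 candidates at 5% FDR, with about two false positives expected." That is an average, so the actual number could be zero or several. The strongest hits are the safest, and those near the threshold may show somewhat smaller changes on follow-up.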